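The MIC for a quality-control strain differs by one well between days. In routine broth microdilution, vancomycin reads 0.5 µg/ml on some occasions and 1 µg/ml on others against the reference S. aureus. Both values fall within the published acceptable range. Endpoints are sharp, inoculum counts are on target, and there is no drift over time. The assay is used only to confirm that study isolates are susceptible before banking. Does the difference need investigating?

No, this doesn't need investigating. Broth microdilution is accepted as reproducible to within one doubling dilution, and both readings are in range. The strain's true inhibitory concentration probably lies close to 0.5 µg/ml, so tiny daily differences decide whether that well grows. With sharp endpoints, correct inocula and no drift, your assay is behaving as it should.

Keep logging the control value with each run, along with the broth and drug lots. It would only deserve a closer look if results fell outside the range or showed a sustained shift, for example after a new stock.

The same one-well variation matters for a study isolate only near the breakpoint. The susceptible limit for vancomycin in S. aureus is 2 µg/ml, so it is reasonable to repeat an isolate reading exactly 2, and anything at 4 or above needs its purity, identity and MIC confirmed. Otherwise, carry on banking.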